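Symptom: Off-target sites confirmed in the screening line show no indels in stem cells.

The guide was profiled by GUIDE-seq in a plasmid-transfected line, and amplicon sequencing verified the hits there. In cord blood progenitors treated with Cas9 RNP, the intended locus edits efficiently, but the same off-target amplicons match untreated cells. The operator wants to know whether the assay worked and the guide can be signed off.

**Likely explanation:** The negatives are probably real. RNP is short-lived, and sites cut during sustained expression often fall to background. The positive cell-line samples show that the amplicons can report editing.

**Why sign-off is premature:** Only sites recovered from the line have been examined. Rare breaks can escape tagging, and progenitors may have different susceptible sites, possibly through differences in chromatin, repair or delivery. A locus absent from the screen can therefore be edited even when all the hits are quiet.

**Corrective action:**

1. Generate a second candidate list by genome-wide sequence similarity, for example with COSMID. A reasonable initial cutoff is three mismatches over the PAM-proximal 19 nucleotides.
2. Combine it with the GUIDE-seq list. Do not prescreen the resulting dozens of sites in the line, since that can discard the very ones you need.
3. Deep-sequence every candidate in progenitors edited with the planned clinical nuclease, dose and delivery. This is the essential correction.
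4. Set a threshold for each amplicon from donor-matched untreated cells. Real signals may be well below 1%.
5. Verify low signals in separate cord blood units and, if obtainable, patient cells.
6. For any verified site, repeat the edit with a high-fidelity enzyme and resequence. Confirm that cell survival, intended indels and any template insertion remain acceptable.

**Documentation:** Enter the candidate sources, the site count for each nuclease and the assay's detection limit. Pending the larger panel, record only that the tested hits lacked detectable indels and that detectable editing elsewhere remains possible.

**Remaining uncertainty:** Few data exist on how frequently screens miss such sites. Check your own guide by noting whether any verified site came solely from the similarity search. Even the enlarged panel leaves gaps, and short PCR products do not reveal large deletions or rearrangements.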